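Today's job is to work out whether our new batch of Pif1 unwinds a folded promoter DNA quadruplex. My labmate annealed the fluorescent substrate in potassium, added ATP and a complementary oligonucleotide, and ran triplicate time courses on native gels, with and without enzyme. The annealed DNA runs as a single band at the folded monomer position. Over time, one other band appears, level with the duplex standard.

My first question is where the duplex could come from. If an intermolecular quadruplex were present, it could generate product while the monomer stayed folded, and I would have to track each form separately. Here the starting DNA is all monomer, and duplex is the only species that ever joins it. Product therefore does reflect monomer unfolding.

I will use the ordinary ratio, duplex/(duplex + monomer), plot it against time, and check across the replicates whether it rises faster with Pif1 than with the complementary oligonucleotide alone.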